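A perception researcher would naturally assume that if people sort the same flashed items better by shape than by meaning, shape is processed more readily. Yet some items are harder to see. A rule that groups those together gains accuracy, probably because seeing nothing becomes a clue.

A crop scientist might similarly trust a reflectance index that rates the lower face of a wheat leaf wetter than the upper. But both faces belong to one leaf, and the gap probably reflects structure or composition. In both cases, a second trait earns points.

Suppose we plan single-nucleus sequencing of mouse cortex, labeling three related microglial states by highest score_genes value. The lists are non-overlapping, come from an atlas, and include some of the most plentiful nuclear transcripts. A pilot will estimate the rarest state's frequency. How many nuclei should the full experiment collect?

The calculation rests on comparing scores with different ingredients, and those ingredients may confer an advantage of their own.

| Compared | Intended property | Extra contributor |
|---|---|---|
| Sorting rules | Processing | Item visibility |
| Leaf faces | Water | Probably structure |
| Gene lists | Cell state | Marker abundance relative to controls |

A disadvantaged state would look too rare, and we would buy unnecessary sequencing that repeats the mislabeling. Which state loses depends on the actual lists.

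Binned controls poorly match highly expressed markers, giving each list an offset that can merge related states under one label despite having no genes in common. For nuclei this remains a suspicion, so plot pilot scores within independently identified groups and see whether one signature always leads.

Use Adjusted Neighborhood Scoring by default. Pool the pilot microglia, sort genes by mean expression, remove markers in the top 50, and score each remaining marker against its closest 100-gene window of non-signature genes. Once the labels agree with the independent groups, divide the number of nuclei needed in the rarest state by its fraction of all nuclei.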